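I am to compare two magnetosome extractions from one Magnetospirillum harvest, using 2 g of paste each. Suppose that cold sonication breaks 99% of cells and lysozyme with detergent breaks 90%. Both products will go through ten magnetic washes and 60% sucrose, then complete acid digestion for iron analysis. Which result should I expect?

The obvious worry is that clumped crystals will respond differently from dispersed ones, but complete digestion disposes of that. What bothers me more is using an indiscriminate signal to measure one component, since every other source then counts in its favour. Assays of the enzyme Sirt4 have this trouble: one peptide triggers cofactor breakdown without always being converted, so breakdown overstates product.

My extra source would be iron inside unbroken cells. A broken cell loses its non-magnetite iron in the washes, whereas an intact one keeps everything. So the enzymatic preparation may give more iron, and I could recommend the method that frees fewer magnetosomes.

I can't rely on purification, because intact cells follow the magnet and can cross 60% sucrose. With magnetite making up only about 25–45% of their iron, 90% lysis would inflate the estimate by roughly 25–45% if cells are recovered as well as crystals. That is a calculation, so I won't use it as a correction factor. I'll count stained cells before and after lysis and search both products by electron microscopy. If I find cells, I'll disrupt and purify again before digesting.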